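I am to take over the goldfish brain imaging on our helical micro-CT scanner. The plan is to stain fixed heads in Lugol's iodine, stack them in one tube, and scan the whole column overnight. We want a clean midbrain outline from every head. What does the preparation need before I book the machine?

I should take both lenses out before staining and leave the eye cups seated. My instinct is to worry only about bone, but lenses load up with iodine and can throw artefacts, and a helical path still sends rays through them. Admittedly, I have only anecdotes from goldfish and bamboo sharks to go on.

If anyone needs whole eyes, or a head is irreplaceable, I'll first scan a stained spare before and immediately after lens removal, settings unchanged, to see whether the midbrain is affected. Otherwise, the lenses come out.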